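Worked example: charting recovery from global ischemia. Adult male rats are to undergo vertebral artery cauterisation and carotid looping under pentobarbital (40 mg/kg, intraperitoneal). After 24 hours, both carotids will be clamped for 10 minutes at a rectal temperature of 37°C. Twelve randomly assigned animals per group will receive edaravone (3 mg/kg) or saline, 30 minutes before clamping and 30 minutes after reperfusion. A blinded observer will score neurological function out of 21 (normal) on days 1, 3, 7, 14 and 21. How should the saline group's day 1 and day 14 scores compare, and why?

Let's put the timescales side by side. With the vertebral arteries closed, clamping both carotids cuts forebrain flow to a small fraction of normal, and ATP runs down within a few minutes. Ten minutes is therefore a real insult, but one that mainly kills vulnerable neurons, especially in hippocampal CA1, while sparing most sensorimotor circuitry. On day 1 we catch those surviving circuits still impaired by disturbed synaptic function, swelling and altered blood flow, which settle over days.

Could we be scoring the anaesthetic and surgery instead? Day 1 falls about 48 hours after the pentobarbital. With a half-life in rats of roughly two to three hours, that is at least fifteen half-lives, so essentially none remains. Neck soreness might cost a point or so, but the carotids maintain perfusion until clamping, and rats are usually moving normally by then. Surgery would have to cause several points of lasting deficit to explain the expected dip, which is unlikely. A sham group would measure its small share, and that share would fade in the same direction anyway.

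Next we ask whether delayed cell death could reverse the trend. CA1 neurons die mostly around days 2 to 4, so the histology will look worse on day 14 than on day 1. But a general neurological scale mainly tests movement, reflexes, balance and sensation, which depend little on CA1. That loss shows up in memory tasks and should not outweigh the motor recovery.

So we expect the saline group to score clearly below 21 on day 1, usually its lowest reading, and substantially higher by day 14, probably approaching normal. The exact values depend on the scale and the completeness of occlusion. The rise reflects resolution of acute dysfunction and compensation, even though dead neurons stay lost. As scores near the ceiling, any edaravone advantage will narrow, so we should see it best at the early time points.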